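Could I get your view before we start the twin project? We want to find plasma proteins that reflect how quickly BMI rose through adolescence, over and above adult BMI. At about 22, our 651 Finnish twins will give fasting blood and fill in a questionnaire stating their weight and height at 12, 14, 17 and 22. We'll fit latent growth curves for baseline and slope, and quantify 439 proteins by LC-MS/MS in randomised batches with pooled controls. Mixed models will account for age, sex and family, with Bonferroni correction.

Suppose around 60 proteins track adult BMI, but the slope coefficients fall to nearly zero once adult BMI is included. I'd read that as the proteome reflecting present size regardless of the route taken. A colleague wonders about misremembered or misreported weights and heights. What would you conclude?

I'd conclude that those 60 proteins track adult BMI, but I wouldn't conclude that the route doesn't matter. Your colleague's worry applies to exactly the part you want to interpret.

Reported weight and height at 22 are probably good enough. People shade their weight down a little, but mostly stay in the right order. The earlier values, though, come from the same questionnaire, so you're asking people to recall their size up to ten years ago, while they were growing fast. Take a 12-year-old who was 150 cm and 40 kg, a BMI of 17.8. Remembering 45 kg gives 20.0, and remembering 155 cm gives 16.6. Those errors are roughly comparable to the real differences between children.

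Now, what is left of the slope once adult BMI is in the model? Essentially it's how heavy people were earlier, given their size today, which rests entirely on those memories. Random error pulls that coefficient toward zero, and if people reconstruct their past from their present build, even less independent information remains. The growth curve can't remove errors shared across one person's answers, and 651 participants won't remove the bias. You could easily get this null even if the route mattered.

Before starting, I'd try to obtain school health measurements, at least for a subset so you can quantify the recall error, and I'd measure height and weight at the blood draw.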